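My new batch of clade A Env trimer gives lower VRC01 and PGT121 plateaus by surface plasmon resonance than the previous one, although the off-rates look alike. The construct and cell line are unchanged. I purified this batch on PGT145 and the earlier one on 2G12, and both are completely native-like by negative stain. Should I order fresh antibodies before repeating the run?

Test the column first. PGT145 can enrich glycoforms that bind less antibody at the distant CD4 and V3-glycan sites while looking perfectly native. The evidence covers only one genotype, so check yours. Pass half of one harvest over each column, size-exclude identically, and compare all major epitope clusters using the same antibody aliquots. Match trimer capture levels, without normalizing to any epitope, and judge plateaus separately from off-rates. If the deficit follows PGT145, use 2G12 for work that depends on those two sites.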